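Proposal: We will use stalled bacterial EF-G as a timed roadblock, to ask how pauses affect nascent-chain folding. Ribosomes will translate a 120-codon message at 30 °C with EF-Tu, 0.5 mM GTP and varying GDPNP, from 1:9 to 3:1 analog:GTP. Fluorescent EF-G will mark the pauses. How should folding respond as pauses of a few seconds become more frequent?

Review: Starving EF-Tu of GTP altogether is the obvious fear, but every mixture contains plenty. My concern is using an inhibitor's dose as a frequency dial. When a stalled enzyme can replace its inhibitor with substrate, the dose also controls how long escape takes.

Your richest mixture should give pauses several times longer than your leanest. Folding may well increase, but you could credit frequent short pauses with an effect that really needs one long one.

EF-G probably leaves these stalls after exchanging GDPNP for GTP while still bound, so each GDPNP that rebinds adds time. Please calibrate the roadblock first. Use GTP alone and at least three ratios, holding total nucleotide constant instead of GTP. Fit the slow lifetime and slow fraction independently for each, correcting for bleaching. If both rise, as expected, analyse folding against the measured length of each pause as well as the number of pauses.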